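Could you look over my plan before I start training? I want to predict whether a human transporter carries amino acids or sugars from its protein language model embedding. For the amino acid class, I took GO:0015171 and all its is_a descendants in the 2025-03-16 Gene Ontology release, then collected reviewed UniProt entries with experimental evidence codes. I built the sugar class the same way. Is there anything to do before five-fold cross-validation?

Rebuild the labels first. Evidence codes support protein-to-term links, but links between terms can be wrong too. Your release places glutamate-gated ion channels (GO:0004970) under amino acid transporters. Glutamate only opens these channels, and inorganic ions pass through, so correctly annotated receptors become false positives.

For both classes, read the definition of every term contributing proteins and ask whether the substrate crosses the membrane. Subtract each misplaced term and its descendants, starting with GO:0004970. Then match direct annotations against the remaining terms, and confirm that the receptors are gone while known transporters remain.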